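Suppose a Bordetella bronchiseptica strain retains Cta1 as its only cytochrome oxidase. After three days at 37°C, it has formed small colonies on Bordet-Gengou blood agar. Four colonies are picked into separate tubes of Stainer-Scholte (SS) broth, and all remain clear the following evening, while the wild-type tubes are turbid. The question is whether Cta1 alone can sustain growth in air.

Turbidity requires both tolerating the transfer and multiplying afterward, so clear tubes cannot identify which failed. This transfer alters nutrition and physical format together. Separating those changes requires a solid medium with the broth's composition.

Therefore, restreak both strains once on identically supplemented SS containing about 1.5% agar, allow roughly two to three days at 37°C, and pick colonies into broth. The Cta1-only strain then grows much like wild type, although why remains unknown. Because the evidence is qualitative, run direct inoculation alongside, and check for suppressors by sequencing.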